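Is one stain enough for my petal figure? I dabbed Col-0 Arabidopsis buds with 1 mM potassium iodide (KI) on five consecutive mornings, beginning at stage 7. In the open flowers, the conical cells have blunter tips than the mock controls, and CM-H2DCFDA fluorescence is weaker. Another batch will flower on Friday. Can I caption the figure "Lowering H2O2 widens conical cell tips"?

Not yet. Repeated KI also raises the superoxide signal in mature petals, so blunt tips could reflect less H2O2, more superoxide or both. On Friday, split each group's stage 14 petals between CM-H2DCFDA and the superoxide dye dihydroethidium (DHE, 40 µM, 30 minutes). Set the DHE gain on KI petals to avoid saturation, then lock it. Expect background-subtracted KI/mock ratios below one for CM-H2DCFDA and above one for DHE. The evidence is only images, and labs' results are mixed, so measure the rise yourself. If it appears, put both changes in your caption.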